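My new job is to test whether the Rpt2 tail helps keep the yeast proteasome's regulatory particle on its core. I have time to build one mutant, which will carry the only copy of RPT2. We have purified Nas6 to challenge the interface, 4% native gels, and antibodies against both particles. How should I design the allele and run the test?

The obvious fear is that wild-type subunits will cover for the mutant, but with no second gene copy there won't be any.

What matters more is that a single alteration must stand for the complete absence of a function. Minimal changes often leave some activity behind, and if that suffices, the function looks unnecessary. I'm reminded of the yeast kinase Cdc5, which docks on a phosphorylated partner. Mutating its two phosphate-gripping residues cripples binding in vitro, yet much of it still reaches chromosomes, possibly because the rest of its binding cleft holds on.

My equivalent would be clipping the last residue from the three-residue HbYX docking motif. That displaces the terminal carboxylate but leaves the tyrosine, which may still make pocket contacts. I'd see intact proteasomes and undervalue the tail.

Whatever the explanation, the one-residue deletion sensitizes Rpt3 and Rpt5 to Nas6 and gives no detectable dissociation for Rpt2. I'll therefore remove Rpt2's entire motif, since that strain is viable and has enough 26S. I'll make mutant and wild-type extracts with 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and look for doubly capped particles falling as free regulatory particle rises. Even this allele responds modestly, so I'll reserve enough Nas6 for 10 µM.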